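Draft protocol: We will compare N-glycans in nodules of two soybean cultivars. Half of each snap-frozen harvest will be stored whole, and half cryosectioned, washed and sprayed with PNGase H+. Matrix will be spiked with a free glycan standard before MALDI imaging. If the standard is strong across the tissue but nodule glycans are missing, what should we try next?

Comments: Ion suppression is an unlikely culprit if the standard shows well on tissue. That standard, however, arrives after the handling that the real target must endure. Unsecured molecules can be rinsed out or become inaccessible, and better detection cannot recover them.

Nodule cryosections can yield no N-glycans, probably in one of these ways, so retuning could waste both cultivars. Other labs report both success and failure, so test the alternative first. Formalin-fixed, paraffin-embedded tissue is the better default.

1. Set the cut sections aside, and fix some stored whole nodules in 10% formalin for 24 hours.
2. Rinse, dehydrate, embed and cut at 7 µm.
3. Dewax, rehydrate and steam in citraconic buffer near pH 3 for 30 minutes.
4. Dry without exchanging into water, because PNGase H+ needs low pH.
5. Digest and image a pilot beside a frozen section. Continue if plant glycans appear, and otherwise recheck fixation, retrieval and acidity.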